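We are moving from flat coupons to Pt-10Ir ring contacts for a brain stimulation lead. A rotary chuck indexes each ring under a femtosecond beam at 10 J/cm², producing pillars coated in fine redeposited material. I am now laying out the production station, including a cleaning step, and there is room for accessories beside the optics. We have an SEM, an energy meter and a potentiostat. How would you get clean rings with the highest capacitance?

Use that space for a CO₂-snow nozzle, pointed at the laser spot about 30° from the surface. An ultrasonic tank is the customary choice, but sixty seconds in ethanol can knock chunks as large as 5–10 µm out of such pillars. Your rings would pass visual inspection having lost capacitance and charge storage. Expect comparable stability from snow, with smaller chips of up to 2–4 µm and generally better performance.

First, texture a sector, image it, spray it, and relocate the same features. Keep the least aggressive standoff and spray time that remove the redeposit. Evidence for this cleaning is limited, so inspect several positions around the circumference.

Next, make separate rings with the jet running during lasing. That can work better at your fluence, although it smooths one side of the pillars and takes roughly a sixth off the effective fluence. Measure the energy transmitted through the plume.

Finally, cycle three or more rings per timing, plus uncleaned controls, 45 times in phosphate-buffered saline (−0.6 to 0.8 V versus Ag/AgCl, 50 mV/s). Reimage them, and among those that hold their shape, choose by Randles-fit capacitance per area.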